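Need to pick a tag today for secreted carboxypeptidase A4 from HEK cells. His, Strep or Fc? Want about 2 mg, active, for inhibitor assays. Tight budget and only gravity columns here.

Go with His, which is cheapest and works well by gravity. Put it between the signal peptide and prodomain, since some carboxypeptidases trim their own C-terminal tags, though that is less likely while CPA4 remains a proenzyme.

1. Express the proenzyme, keeping the prodomain for folding. Start with 250 to 500 mL of suspension culture and harvest around day five.
2. Dialyze into 20 mM Tris, 300 mM NaCl, pH 8, since medium can strip nickel.
3. Batch bind to 2 mL Ni-NTA, wash with 20 mM imidazole and elute with 250 mM.
4. Desalt, then activate with trypsin, piloting a time course at 1:100 by weight. Stop with AEBSF, never EDTA.
5. Remove the inhibitory prodomain fragments by anion exchange.

Aim for 3 to 4 mg of proenzyme to cover losses. Twin-Strep is cleaner from serum-containing medium but costs more. Save Fc for poor expression.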